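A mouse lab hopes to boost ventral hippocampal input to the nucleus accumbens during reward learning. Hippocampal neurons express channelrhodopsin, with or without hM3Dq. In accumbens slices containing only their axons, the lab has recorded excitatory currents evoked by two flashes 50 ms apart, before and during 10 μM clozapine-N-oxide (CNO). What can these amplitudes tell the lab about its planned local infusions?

Mean current is approximately A = Npq, where N counts release sites, p is release probability, and q is the response to one vesicle. Exciting a cell body adds spikes, but these slices lack the source cell bodies, and light triggers release. Nothing therefore requires hM3Dq to raise A, because Gq signaling can move p either way.

If N and q stay constant, A(CNO)/A(baseline) equals p(CNO)/p(baseline). Average the first response over five stable baseline minutes and the final five drug minutes, calculate 100 × (CNO − baseline)/baseline, and test it two-sided.

Lower p leaves more vesicles for the next flash. A smaller first response with a larger second-to-first ratio thus suggests reduced release. Neither should change in mice lacking hM3Dq. A ceiling on p could prevent an increase, but could not cause a decrease.

At rat ventromedial prefrontal synapses in the basolateral amygdala, provisionally expect to lose about a third. Evidence is sparse and mixed, so these mice need their own answer. Treat the infusions as activation only if A rises.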